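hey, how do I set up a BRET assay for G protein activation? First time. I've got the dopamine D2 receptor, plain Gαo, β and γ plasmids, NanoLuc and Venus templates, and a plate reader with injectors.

I'd use the Gβγ release assay, which keeps your Gαo untagged. Freed Venus-Gβγ binds a membrane-anchored GRK3 fragment carrying NanoLuc, so activation raises BRET.

- Put Venus on the N-terminus of Gγ, since its C-terminus is prenylated. Request or synthesize masGRK3ct-NanoLuc (Lambert and Martemyanov labs), and buy furimazine.
- Transfect HEK293T cells with D2, Gαo, Gβ, Venus-Gγ and sensor, starting at 1:2:1:1:1 and about 2.5 µg total per 35 mm well.
- After 24 hours, resuspend in HBSS with HEPES and dispense 50,000 to 100,000 cells per well into a white 96-well plate.
- Add Nano-Glo substrate at roughly 1:500 to 1:1000, wait three minutes, and read near 460 and 535 nm. Check first that your reader can filter luminescence.
- Record 10 seconds of baseline, inject dopamine and follow for a minute. Start at 10 µM, then titrate down to 0.1 nM. Plot the change in the 535/460 ratio.

Include vehicle, no-receptor and haloperidol controls, and make dopamine fresh with ascorbate because it oxidizes. A high baseline with little response usually means excess free Gβγ, so increase Gαo.

If you'd rather use only what you have, insert NanoLuc into Gαo's helical domain, around residue 91, and pair it with Venus-Gγ. Activation then lowers BRET, though the insertion may need optimizing.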